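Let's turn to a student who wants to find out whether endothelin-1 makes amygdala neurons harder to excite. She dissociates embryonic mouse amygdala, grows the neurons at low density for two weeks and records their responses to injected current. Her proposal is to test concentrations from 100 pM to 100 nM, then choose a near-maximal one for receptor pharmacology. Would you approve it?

You may remember that in acute slices we stay near 200 pM, because nanomolar endothelin squeezes the vessels and can ruin a recording in a way that resembles inhibition. But look at her preparation. Dissociated neurons have no vessels around them to contract, so I would approve it. She should run the full range, compare firing and threshold current with time-matched vehicle, and monitor series resistance as always. If a response emerges, she can take her near-maximal dose into the antagonist experiments, testing each blocker alone as well.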